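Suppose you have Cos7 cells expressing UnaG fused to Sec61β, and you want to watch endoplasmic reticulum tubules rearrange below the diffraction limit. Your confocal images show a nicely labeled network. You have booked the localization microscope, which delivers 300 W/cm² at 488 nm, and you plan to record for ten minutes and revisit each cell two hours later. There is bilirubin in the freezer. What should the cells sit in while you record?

Most of you will say aerated medium, since cells breathe and UnaG blinks through photo-oxidation of its bilirubin. But in air, molecules go dark roughly five times sooner, many escape detection, and prolonged light this strong freezes cellular movement. So scavenge the oxygen. Blinking carries on as fresh bilirubin binds, and each event yields more photons.

Take phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8. Just before recording, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. You need that much HEPES because the oxidase makes acid. Use plenty of liquid, lower the bilirubin if spots overlap, and return the cells to growth medium afterwards.

This mixture also protects the cells, probably by limiting reactive oxygen species. Expect them to live for hours after as much as fifteen minutes at your intensity. That rests on one cell line, and survival doesn't prove normal physiology. When you come back, compare illuminated cells with unlit neighbors for shape, viability staining and especially internal movement, because a frozen cell can look perfect.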